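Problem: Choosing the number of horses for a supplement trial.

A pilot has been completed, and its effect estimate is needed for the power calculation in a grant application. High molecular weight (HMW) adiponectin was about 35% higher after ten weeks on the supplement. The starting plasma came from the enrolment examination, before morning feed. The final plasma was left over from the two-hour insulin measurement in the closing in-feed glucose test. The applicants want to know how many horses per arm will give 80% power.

Cause for concern: The pilot's effect estimate is not yet usable. A glucose meal alone can add about 20–50% to HMW adiponectin in two hours, even with total adiponectin steady. That could explain the whole apparent benefit. Required numbers scale with the inverse square of the effect, so a true effect half as large needs about four times as many horses.

Action:

1. Confirm each draw's timing against the feeding records.
2. Look for plasma stored just before the closing test meal, and assay that. Failing this, resample horses still on the supplement under the enrolment conditions.
3. Recalculate the change and its standard deviation from resting pairs, and use these in the power calculation.
4. If resting pairs are unobtainable, state that the pilot cannot separate supplement from sampling. Power the trial for the smallest worthwhile change, using variability from resting samples.
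5. In the new protocol, always draw HMW adiponectin before the meal, after at least three hours without hay or concentrates.

Avoid: Do not deduct a standard percentage or adjust for insulin. Individual rises vary widely, and the insulin response is a poor guide to them.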